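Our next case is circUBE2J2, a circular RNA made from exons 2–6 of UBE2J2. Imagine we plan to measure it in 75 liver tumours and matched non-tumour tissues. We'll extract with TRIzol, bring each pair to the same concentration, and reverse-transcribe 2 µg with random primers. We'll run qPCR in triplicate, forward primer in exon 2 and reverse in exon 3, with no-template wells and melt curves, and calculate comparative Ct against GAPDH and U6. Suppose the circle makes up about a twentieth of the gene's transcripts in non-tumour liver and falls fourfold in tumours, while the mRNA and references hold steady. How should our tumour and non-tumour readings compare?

I first need to ask which molecules these primers count. A forward primer in exon 2 and a reverse primer in exon 3, in the ordinary orientation, face each other across a normal splice junction. That junction is present in both the circle and the linear mRNA, and random priming copies both. Only the junction joining the end of exon 6 back to the start of exon 2 distinguishes the circle.

Could the linear contribution cancel, given that it is the same in both tissues? It cannot, because it adds to each signal, and a ratio only cancels shared multiplying factors. If non-tumour liver has 95 linear molecules and 5 circles, the tumour has 95 and 1.25. The ratio is 96.25 to 100, or about 0.96. Equal RNA input and steady GAPDH and U6 correct for loading but do nothing to separate the two forms. The melt curve will show one clean peak, since both give an identical amplicon, and the no-template wells will be blank.

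I also wonder about genomic DNA carried through TRIzol, but its product would include the intervening intron, making it longer and generally poorly amplified or distinguishable on melting. It is a small concern beside a nineteenfold excess of mRNA.

I therefore expect the tumour and non-tumour readings to look essentially the same, with a difference of about 0.06 cycles in place of the two cycles that a fourfold fall should give. That is below ordinary qPCR scatter, and even if 75 pairs resolved it, it would badly misstate the change. I would use divergent primers, forward in exon 6 and reverse in exon 2, and confirm the product by sequencing and RNase R resistance. That assay should give a tumour to non-tumour ratio near 0.25.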